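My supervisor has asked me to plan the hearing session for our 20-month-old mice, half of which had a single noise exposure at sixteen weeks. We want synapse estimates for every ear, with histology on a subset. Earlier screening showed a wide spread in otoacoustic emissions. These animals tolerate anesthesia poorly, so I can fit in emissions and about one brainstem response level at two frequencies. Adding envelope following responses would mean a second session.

When synapse loss is spread along the cochlea, wave 1 amplitude predicts it better at 60 dB SPL than at 80, even with uneven outer hair cell health. That settles my one level. I would have gone loud to get around those uneven emissions, and paid roughly half a synapse in extra error.

I can also drop the second session, since the best envelope following response would do about equally well. Nor do I need a growth slope.

My real worry is a small signal. I'll try the poorest hearers first and increase averaging before considering a louder tone.

For the histology subset, I'll regress synapses per inner hair cell on the 60 dB amplitude at the same frequency. Repeated ten-fold cross-validation, with whole animals held out, must show that this beats both the mean count and emissions alone. Then I'll inspect residuals by threshold, frequency and exposure.

The level is only established for one strain. In sturdier mice headed for histology, I'll squeeze in 70 and 80 to check it.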